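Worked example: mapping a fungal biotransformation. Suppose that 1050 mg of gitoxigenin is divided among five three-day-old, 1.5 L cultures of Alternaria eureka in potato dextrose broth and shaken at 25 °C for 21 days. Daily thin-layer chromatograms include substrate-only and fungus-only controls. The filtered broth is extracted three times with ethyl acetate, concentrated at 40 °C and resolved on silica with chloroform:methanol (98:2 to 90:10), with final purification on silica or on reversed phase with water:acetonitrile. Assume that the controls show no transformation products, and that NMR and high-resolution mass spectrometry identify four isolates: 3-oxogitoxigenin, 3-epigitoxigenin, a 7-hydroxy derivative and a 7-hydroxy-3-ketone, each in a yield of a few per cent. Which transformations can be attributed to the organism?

Let's draw gitoxigenin and mark the changes: the 3β-alcohol becomes a ketone or a 3α-alcohol, and C-7 gains a hydroxyl. We then ask whether anything besides the fungus could do that.

Methanol on mildly acidic silica could turn a 3-ketone into its dimethyl acetal. But we would see two methoxy signals, no ketone carbon and an extra 46 mass units, and none of our four isolates fits. Acetal formation might cost us some yield, but it cannot create the ketone or hydroxylate C-7.

We should also consider 21 days in broth followed by work-up. The substrate-only control covers spontaneous change, and the fungus-only control covers native metabolites. Neither fully mimics fungal acidification or purification, but acid would mainly eliminate the 14- and 16-hydroxyls, which our products retain. Ethyl acetate, silica and 40 °C will not plausibly oxidise an unactivated carbon selectively or invert C-3 at a few per cent yield.

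So we can attribute all three transformations to Alternaria eureka: oxidation at C-3, epimerisation at C-3 and hydroxylation at C-7, with the 7-hydroxy-3-ketone combining two of them. Epimerisation probably proceeds through reduction of the ketone, although the isolates alone do not establish that route or the order of the two oxidations.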